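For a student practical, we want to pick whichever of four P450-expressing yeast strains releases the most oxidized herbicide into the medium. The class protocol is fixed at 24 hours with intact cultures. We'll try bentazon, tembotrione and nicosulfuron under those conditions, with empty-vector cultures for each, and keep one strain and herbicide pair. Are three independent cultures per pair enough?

Oxidation by the yeast itself is already covered by your empty-vector cultures. What replication can't reveal is activity that an assay systematically hides. Whole cells can conceal nicosulfuron hydroxylation that microsomes show, probably owing to weak uptake, just as microsomes can conceal pinoxaden oxidation.

That misleads only when a blank becomes a claim about the enzyme. You are asking which culture delivers product under the class protocol. A pair that delivers none is useless to your students, whatever its microsomes could do.

So three cultures are a reasonable start. Grow them from separate colonies, match their starting densities, and choose the pair that consistently gives the most product above background. You need no second assay format.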